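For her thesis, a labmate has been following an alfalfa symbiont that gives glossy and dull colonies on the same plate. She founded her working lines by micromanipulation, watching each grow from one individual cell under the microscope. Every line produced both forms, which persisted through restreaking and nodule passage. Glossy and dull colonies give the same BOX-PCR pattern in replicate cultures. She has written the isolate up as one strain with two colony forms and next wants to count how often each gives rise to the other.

Her interpretation is sound, and she can proceed with the counts.

Recurring colony types are misleading when the colony taken to be a clone was really founded by cells of two organisms stuck together. Such partners may survive restreaking and share a nodule. Had those been her only checks, she would have needed to disperse a colony with detergent and vigorous vortexing, then see whether its descendants bred true.

Here, each line was seen to grow from one cell. There was no founding clump to conceal a partner, yet the descendants still developed both appearances. The matching, repeatable fingerprints agree with that common origin. A deoxycholate treatment would only be a less direct way of obtaining the single cells she has already isolated.

She should state in her methods how the lines were founded, since that is the strongest support for dimorphism. She can then dilution-plate several glossy and several dull colonies, keeping the medium, colony age and incubation time constant, and report the proportion of descendants showing the other form. Why the appearance changes remains a separate question.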